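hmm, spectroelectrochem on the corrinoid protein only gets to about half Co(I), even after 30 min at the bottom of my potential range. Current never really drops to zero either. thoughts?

My best bet is that something is reoxidising the Co(I) as fast as you make it, given the persistent current. First run buffer and mediators alone at the same potential, then check these in order.

1. Oxygen may be getting in. A blank current that falls with better purging points to this. Reseal the cell or move into a glovebox, and degas the reference and counter compartments too.
2. You may be making hydrogen, especially on platinum or bare gold. Suspect this if the current climbs steeply at negative potentials and drops at higher pH. Try pH 8 to 8.5 and glassy carbon.
3. Counter electrode products may be diffusing back, so isolate it behind a frit.
4. You may simply be near the midpoint, often below minus 500 mV versus SHE. Check your reference against methyl viologen (about minus 446 mV), and add a lower-potential mediator such as triquat at 50 to 100 µM. Stepping back 60 mV should take you from half to about 10% Co(I) if so.

Also switch to open circuit at the plateau. Rapid loss of Co(I) confirms reoxidation, while a stable spectrum points to potential, poor mediation or an unreactive fraction. Viologen radicals absorb near 390 nm, so subtract the blank and cross-check at 475 nm.

If it still stalls, try Ti(III) citrate at pH 8 for a fully reduced reference spectrum.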